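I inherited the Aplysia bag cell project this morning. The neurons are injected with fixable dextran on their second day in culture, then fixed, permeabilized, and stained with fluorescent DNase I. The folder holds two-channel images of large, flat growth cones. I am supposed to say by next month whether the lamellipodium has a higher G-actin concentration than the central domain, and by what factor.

I should split the next plating and detergent-extract half while the cells are still alive. Whatever stains afterward shows me the contribution of pointed ends and mitochondria, which dividing by dextran leaves in. Blocking the probe with G-actin would not help, since it suppresses binding to ends and monomers alike.

My buffer will be 100 mM PIPES at pH 6.9, 1% Triton X-100, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol, brought to about 1000 mOsm with salts and sucrose. After 3–5 minutes I will wash once and fix. Both halves get 5 µg/mL DNase I, identical exposures, and background subtraction. I want roughly a dozen cones apiece, repeated across cultures.

For each domain, f is the extracted mean intensity over the fixed-first mean, using only the DNase I channel. I will list it beside the lamellipodium-to-center enrichment.

My instinct blames the filament-rich edge, but central mitochondria take up probe and exclude dextran, so my factor is probably too low. Support for that is slim, and finding a higher central f is my check.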